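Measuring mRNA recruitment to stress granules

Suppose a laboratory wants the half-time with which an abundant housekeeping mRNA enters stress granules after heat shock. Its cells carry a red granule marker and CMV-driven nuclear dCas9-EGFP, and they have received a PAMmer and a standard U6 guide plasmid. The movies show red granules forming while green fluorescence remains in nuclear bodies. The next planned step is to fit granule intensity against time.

A recruitment curve is meaningful only if the transcript was labeled before heating. Here a flat curve could be mistaken for exclusion from granules. One U6 cassette may load only a small share of CMV-expressed dCas9, and the unloaded remainder accumulates in nucleoli.

1. Rebuild the plasmid with three to six tandem units, each comprising a U6 promoter, spacer, scaffold and Pol III terminator. Retain the spacer and include a spectrally distinct transfection marker.
2. Where possible, use Tet-On dCas9. Begin near 1 µg/mL doxycycline 12 hours before transfection, adjusting until guide-free cells have visible nuclei and dark cytoplasm.
3. Examine unheated cells about 24 hours after plasmid and PAMmer delivery. Their background-corrected cytoplasmic-to-nuclear ratio should exceed that of a non-targeting control with equally many cassettes. Confirm identity by smFISH.
4. Repeat the heat shock, plot background-corrected granule intensity relative to surrounding cytoplasm, and read the time at half the total rise.

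Support for these cassette numbers comes mainly from abundant transcripts in U2OS cells, so compare one, three and six in the line being used.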